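Dosing roots with a chitin fragment is meant to reveal how sensitively they detect fungi. But the roots' enzymes shorten the fragment within minutes, leaving weaker pieces, so their sensitivity is underestimated unless the cutting is restrained.

A tag on the enzyme ACE2 is meant to let researchers collect it from culture fluid. The tag disappears during culture, probably removed by the enzyme itself, so good production looks poor. In each case, something useful is consumed before it can register.

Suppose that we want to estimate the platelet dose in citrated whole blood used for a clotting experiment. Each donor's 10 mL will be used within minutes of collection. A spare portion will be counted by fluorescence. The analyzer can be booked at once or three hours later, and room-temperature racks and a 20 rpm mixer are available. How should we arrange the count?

Any postponement leaves an active sample free to depart from the state we want to know.

- The intact fragment and tagged enzyme match single platelets.
- Cutting and trimming match clumping, though the mechanism differs.
- Understated sensitivity and production match an understated dose, making each platelet seem too effective.

Book the immediate slot. Citrate loses about 16% in three hours upright, and gentle rotation roughly doubles that to 30%, enough to make a normal donor look mildly low. Even 15 minutes of rotation costs about a tenth. A separate EDTA tube would barely change, and magnesium sulfate would keep if unrotated, but neither is the blood being tested. Invert the citrated portion, count it at once, and omit the dilution correction, since you want the concentration actually used.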